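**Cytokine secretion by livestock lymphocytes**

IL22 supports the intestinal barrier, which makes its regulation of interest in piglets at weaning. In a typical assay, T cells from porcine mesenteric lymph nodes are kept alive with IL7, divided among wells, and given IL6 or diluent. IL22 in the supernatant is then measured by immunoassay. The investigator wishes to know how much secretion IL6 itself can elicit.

A survival factor may also be a costimulus. IL7 can strengthen IL6-driven secretion without raising background, so subtracting the diluent control leaves its contribution behind. Wash the cells and titrate IL6, including zero and submaximal doses, in both the absence and presence of IL7. Subtract each series' own baseline. The IL7-free increment estimates what IL6 does alone, and the gap between increments estimates the interaction. Compare these per viable cell too, because deprivation can imitate synergy. The precedent is a single mouse line, so pig cells require this direct test.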